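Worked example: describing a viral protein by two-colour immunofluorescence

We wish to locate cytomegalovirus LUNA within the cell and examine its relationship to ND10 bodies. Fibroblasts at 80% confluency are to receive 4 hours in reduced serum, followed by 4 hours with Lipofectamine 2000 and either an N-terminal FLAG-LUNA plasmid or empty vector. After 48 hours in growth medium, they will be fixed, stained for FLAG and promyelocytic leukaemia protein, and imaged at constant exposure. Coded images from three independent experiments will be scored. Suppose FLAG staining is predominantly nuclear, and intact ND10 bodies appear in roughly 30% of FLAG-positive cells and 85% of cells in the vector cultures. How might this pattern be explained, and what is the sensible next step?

I start with what the stains show. Promyelocytic leukaemia protein, or PML, is the scaffold of ND10 bodies, so losing its nuclear dots means that it has dispersed or been depleted. Nuclear FLAG staining puts LUNA in the right compartment to cause either.

Could transfection itself be responsible? I am comparing selected FLAG-positive cells with all cells in the vector cultures, including those that took up little DNA. However, both cultures receive the same serum reduction and lipid, followed by two days of recovery. DNA uptake alone would have to remove intact bodies from roughly two-thirds of the cells that would otherwise have them. That seems unlikely, particularly as the interferon response to foreign DNA tends to make PML bodies more prominent.

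I also wonder about expression level, since a very abundant nuclear protein can disturb nuclear organisation or make cells sick. That would concern me if loss were confined to the brightest cells or to condensed nuclei. A fall from 85% to 30% involves most expressing cells, so a few overloaded ones would not explain it. The same images will let me check weakly expressing cells and their FLAG-negative neighbours.

My reading is that LUNA is predominantly nuclear and that its expression disrupts ND10 bodies without needing other viral proteins. Because their organisation depends heavily on SUMO modification of PML, interference with that modification is a plausible explanation, although the images do not establish it. I would next immunoblot for PML and its SUMO-modified forms, preserving them with N-ethylmaleimide, enriching for transfected cells if necessary and using an unrelated tagged nuclear protein for comparison. Loss of modified forms with total PML preserved would favour dispersal through reduced SUMOylation, whereas loss of all forms would favour depletion.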